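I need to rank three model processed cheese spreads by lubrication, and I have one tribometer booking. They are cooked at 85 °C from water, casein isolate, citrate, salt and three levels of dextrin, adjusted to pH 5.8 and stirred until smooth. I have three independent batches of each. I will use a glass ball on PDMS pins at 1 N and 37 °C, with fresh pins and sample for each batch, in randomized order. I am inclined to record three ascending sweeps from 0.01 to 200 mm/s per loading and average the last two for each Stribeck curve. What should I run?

Casein will adsorb to the PDMS and glass as well as structuring the spread, so I am really measuring friction between protein-coated surfaces. That is acceptable, since film formation is part of how these spreads lubricate. The first sweep will probably differ while the film forms and the loaded sample breaks down, which supports discarding it. The last two will describe a worked spread, and comparing them will show whether it has settled.

Dextrin raises viscosity and solids content, so it may shift the curves along the speed axis without changing boundary friction. That is a real formulation effect, and it would mislead me only if I claimed a surface mechanism. Its reducing ends could react with casein during cooking, though I expect little of that at 85 °C and pH 5.8. Citrate binds calcium and salt alters protein adsorption, but neither is my variable, and pH is matched. With no fat in the recipe, I need not worry about oil release or PDMS swelling.

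Water is the ingredient I trust least, because it also evaporates. Sweeps starting at 0.01 mm/s can be slow, and a concentrated casein paste at 37 °C could form a skin or dry around the contact. The sweeps I keep would be the most affected, and the dextrin levels might dry differently, so randomization would not remove the bias. I am unsure how large this would be, but prevention is cheap. The ball could also carry a casein film from one loading to the next, despite fresh pins.

I will run the nine loadings in random order with three ascending sweeps each, averaging the last two and treating batches as my replicates. I will keep the cup under a humidified cover, and wash the ball with detergent, water and then ethanol between loadings. If the curves cross, I will rank the spreads separately by speed range.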